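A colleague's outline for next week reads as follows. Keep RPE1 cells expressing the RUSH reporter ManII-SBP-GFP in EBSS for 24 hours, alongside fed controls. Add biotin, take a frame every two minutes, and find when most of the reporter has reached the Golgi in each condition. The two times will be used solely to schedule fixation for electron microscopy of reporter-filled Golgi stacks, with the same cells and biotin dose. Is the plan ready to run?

Yes, it is. Expect the starved cells to need a longer wait, since this reporter remains delayed after a day in EBSS.

That delay causes trouble when someone takes it as evidence that ER export in general is still slow. By then, SLF-released ss-DsRed and endogenous ERGIC-53 are back to about fed rates, and the RUSH lag could reflect either slower release from the hook or slower transport of ManII itself. A claim about general export would need both a different release system and a trigger-free cargo.

Your times will only tell you when to add fixative. For that purpose you need the whole interval from biotin addition to Golgi filling, including uptake and unhooking, and that is exactly what the movies measure. Whether the extra minutes are spent on the hook or after leaving it, the right moment to fix is the same. Other assays would not change your schedule.

Keep the biotin dose and temperature matched between filming and fixation, choose a separate waiting time for each condition, and run the plan as written.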